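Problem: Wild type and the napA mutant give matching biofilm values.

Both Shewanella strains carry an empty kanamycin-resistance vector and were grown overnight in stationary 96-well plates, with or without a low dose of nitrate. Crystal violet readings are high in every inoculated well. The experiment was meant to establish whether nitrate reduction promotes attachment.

Do not rule out a response yet. Nitrate may add biofilm chiefly at the well bottom, while the vector may produce a surface ring heavy enough to swamp a twofold effect once both are dissolved together.

Repeat with plasmid-free versions of both strains alongside, since vector effects are not predictable. Before adding solvent, photograph the stained wells from the side and underside, and score rings and bottoms individually. If nitrate darkens only the wild-type bottoms beneath heavy rings, quantify those bottom images and base the comparison on them.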